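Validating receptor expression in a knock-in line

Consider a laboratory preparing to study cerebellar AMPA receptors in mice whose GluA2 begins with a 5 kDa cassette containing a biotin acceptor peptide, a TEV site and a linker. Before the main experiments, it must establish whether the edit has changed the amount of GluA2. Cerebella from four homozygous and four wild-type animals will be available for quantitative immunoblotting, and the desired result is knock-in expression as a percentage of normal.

The percentage should be calculated from samples whose tag has been proteolytically removed. GluA2 bearing this cassette migrates from brain lysates as a diffuse doublet with reduced signal, whereas the same material after TEV cleavage forms one band at the wild-type level. A direct comparison thus understates expression. The effect requires the attached tag, although it is not settled whether the peptide or a modification of it is responsible.

**Preparation.** Select an antibody whose epitope survives removal of the cassette. Extract each cerebellum separately, without SDS, iodoacetamide or heating, all of which destroy TEV activity.

**Digestion.** Divide every extract, of either genotype, between protease and vehicle, and hold for 1 hour at 30°C. A 1:50 mass ratio of TEV to protein, at pH 8 in 1 mM DTT, is a general starting condition that must be tested in a pilot. Denature afterward, and blot the four sample types together within the linear range of detection.

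**Controls.** A satisfactory digest produces a single band of approximately wild-type size, abolishes the anti-tag signal and has no effect on wild-type extract. Correct any failure before quantifying.

**Calculation.** Integrate the whole band region, including smearing, and correct for loading. For each treatment, compute the following with its confidence interval:

Relative signal (%) = 100 × mean knock-in signal / mean wild-type signal

The protease-treated value estimates abundance. A difference between treatments that exceeds replicate variation reveals distortion by the tag, though not its cause, and means cleavage should be retained. If both values lie close to 100% with narrow intervals, conventional blots are adequate. A low value after cleavage may reflect true underexpression, which some tagged lines have, and requires independent confirmation, for example by 15F1 immunostaining.

**Scope.** The artifact has not been established for other proteins, tags or insertion sites. Untagged proteins need no digestion, and the tag itself must be assessed in uncleaved extract. For total GluA2 in this line, report the cleaved value.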